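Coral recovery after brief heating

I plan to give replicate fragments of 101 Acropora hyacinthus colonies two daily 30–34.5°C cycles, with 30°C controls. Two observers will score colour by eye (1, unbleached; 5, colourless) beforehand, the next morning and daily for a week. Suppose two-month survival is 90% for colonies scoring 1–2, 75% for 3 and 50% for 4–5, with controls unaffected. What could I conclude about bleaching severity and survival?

Let's trace what touches these fragments. Cutting wounds them, mounts and any adhesive irritate their bases, and lifting them for scoring makes polyps retract and shed mucus. Our controls share those steps, along with the seawater and tank surfaces, and remain unaffected. Handling is therefore unlikely to create a 40-point survival gap.

Heating also raises respiration, lowers oxygen solubility and injures host tissue directly. Colour may therefore mark overall heat damage, which limits our causal claim but leaves the prediction intact.

Then we have the observers' eyes. Lighting, host pigments and retracted tissue can alter apparent colour without algal loss. We might confuse neighbouring scores, but rarely a brown fragment with a nearly white one, and random mistakes would tend to flatten the trend. To manufacture it, we would have to repeatedly score bare skeleton as bleached tissue, which close inspection prevents.

We can conclude that more severe visible bleaching after this exposure predicts poorer two-month fragment survival. Mortality rises from 10% to 25% to 50%, about fivefold overall, with precision depending on group sizes. Colour is a useful risk indicator, although half the worst-bleached group survives, and we have not shown that symbiont loss itself causes the deaths.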